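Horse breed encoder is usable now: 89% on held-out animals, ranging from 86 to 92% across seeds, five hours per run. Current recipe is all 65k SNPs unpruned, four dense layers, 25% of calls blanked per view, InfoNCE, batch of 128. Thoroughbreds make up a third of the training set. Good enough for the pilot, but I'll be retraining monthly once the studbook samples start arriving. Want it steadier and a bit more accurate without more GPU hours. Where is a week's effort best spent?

I'd spend most of it on adding allele flipping to your views, then on breed balance and a smaller input, leaving the architecture alone. Blanking alone tends to generalise worse, possibly because the untouched calls still fingerprint each animal, and blanking more is unlikely to help.

1. Fix the evaluation first. Keep close relatives in the same split, score recall per breed, and run a baseline of 30 PCs with logistic regression. If that wins, use it.
2. For each view, draw a flipping rate uniformly from 0 to 99%, unrealistic as that sounds. At that rate, change 0 or 2 to 1, and 1 to 0 or 2 with equal chance. Then blank as before. The gain is uncertain for your network and breeds, so test this change alone first.
3. Sample breeds in proportion to the square root of their size. About 43 animals per batch are currently Thoroughbreds, so InfoNCE spends much of its effort separating them from each other.
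4. Prune to roughly 15,000 to 25,000 SNPs, starting at r² of 0.2 in a breed-balanced subset. The first layer probably holds most of your weights, so this should free time for the other tests.
5. Use cosine learning rate decay and a moving average of the weights (decay around 0.999), which steadies results almost for free.
6. With the time saved, try a batch of 512.

Compare the final recipe with the old one across three seeds, because a two-point gain in one run is within your present noise. If errors persist between closely related breeds, add a supervised loss using the studbook labels.

For monthly updates, freeze the SNP list and test set, fine-tune the previous model on old and new animals together, and recompute all reference embeddings.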